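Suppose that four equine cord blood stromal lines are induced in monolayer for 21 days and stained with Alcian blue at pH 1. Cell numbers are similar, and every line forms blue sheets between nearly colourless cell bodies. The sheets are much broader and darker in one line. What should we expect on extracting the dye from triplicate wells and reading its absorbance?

Extraction reduces a whole culture to a single number. Such a number exaggerates one component whenever others contribute substantially. In stromal cultures, the other contributor can be the cells: poor cartilage formers may rival good ones in blueness through intracellular stain alone. This is why location is considered before quantity.

That error requires appreciable dye within cells, however, and here the cell bodies are nearly colourless in all four lines. Essentially everything extracted will have come from deposited matrix.

Expect the line with the broader, darker sheets to give the highest absorbance, and interpret this as more stained matrix in its monolayer. Extract all wells in equal volumes, subtract the usual blank, and compare the means against the scatter of the triplicates.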